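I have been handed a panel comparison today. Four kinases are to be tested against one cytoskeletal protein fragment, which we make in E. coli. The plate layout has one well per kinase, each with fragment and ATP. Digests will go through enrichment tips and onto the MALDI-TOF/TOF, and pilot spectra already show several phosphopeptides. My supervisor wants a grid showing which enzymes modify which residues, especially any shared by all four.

What would a shared site mean? Every well contains the same fragment, so any phosphate it brings along could be credited to all four enzymes. Such background also flickers between measurements, so a chance appearance in one well could look specific. Switching to MALDI removes neither risk.

I need wells containing just fragment and ATP. With bacterial protein, something like half the detected sites may turn up there, although other groups' experience is mixed and only my own wells can tell me.

I will expand the layout to fifteen reactions, three per kinase and three without, from a single batch. Spotting one digest three times would not replicate the workup. Every well gets equal β-casein, followed by the same digestion, tips, acquisition and search.

I will tally detections by site, then read each phosphopeptide's peak area in every spectrum, even where it was never fragmented, relative to the standard. A square in the grid gets ticked only for a repeatable increase over the kinase-free wells that exceeds their scatter. Control values get their own column.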